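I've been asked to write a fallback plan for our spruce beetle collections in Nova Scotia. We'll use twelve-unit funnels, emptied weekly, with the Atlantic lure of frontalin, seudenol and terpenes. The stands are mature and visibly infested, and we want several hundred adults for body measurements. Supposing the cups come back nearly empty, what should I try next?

Everything here assumes that a purchased signal resembles the one these insects use. Signals shift with geography, and when the resemblance is poor, a crowded site can look empty. More of the same bait would leave that untouched.

So I might abandon good stands when the fault lies in the packet. In New Brunswick, MCOL, seudenol and spruce terpenes without frontalin catch about four to eleven times as many as the Atlantic lure, probably because they match eastern pheromone production. For Nova Scotia, that is only a lead.

My next move would be to obtain or measure our beetles' emission profile and build blends from it, even if the classic ingredient drops out. I'd compare the Atlantic lure with MCOL plus seudenol, both with and without frontalin, and any other blend the profile suggests. Ten randomized blocks, constant terpenes and 15 m spacing should show which to adopt.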